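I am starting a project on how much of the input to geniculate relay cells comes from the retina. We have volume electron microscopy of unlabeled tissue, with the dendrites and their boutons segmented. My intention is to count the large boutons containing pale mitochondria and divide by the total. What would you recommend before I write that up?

Treat that fraction as putative and possibly too high, because interneurons have dendritic terminals (F2 boutons) of comparable size whose mitochondria can also look pale.

First, examine all sides of each pale or ambiguous bouton, whatever its size, and classify it as F2 if it both sends and receives synapses. Then trace the remainder, also marking as F2 any that stem from a dendrite with presynaptic sites. Remove these from your numerator only.

This resemblance may not appear in every preparation, so test yours by rating known interneuron terminals blind.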